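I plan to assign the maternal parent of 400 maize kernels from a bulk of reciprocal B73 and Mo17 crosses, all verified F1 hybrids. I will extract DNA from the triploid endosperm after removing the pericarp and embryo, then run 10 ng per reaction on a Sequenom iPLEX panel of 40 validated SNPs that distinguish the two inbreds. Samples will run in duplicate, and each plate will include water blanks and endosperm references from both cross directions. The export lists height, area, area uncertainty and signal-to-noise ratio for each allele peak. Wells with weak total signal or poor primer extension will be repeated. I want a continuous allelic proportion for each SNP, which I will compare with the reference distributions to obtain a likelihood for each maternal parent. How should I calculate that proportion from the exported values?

Endosperm carries two maternal genomes and one paternal, so the B73 share should be two thirds when B73 is the mother and one third when Mo17 is. I need a measure that keeps those groups apart consistently, and it need not land on the theoretical values.

Could leftover tissue blur them? Any remaining pericarp is maternal and would push a kernel further toward the correct side. Remaining embryo would pull it toward one half, but could not carry it across. Selfed kernels are excluded because these are verified hybrids. Ten nanograms supplies roughly four thousand copies of each locus, so chance sampling of templates should move the proportion by only about one percentage point, against a gap of thirty-three.

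The two alleles may amplify, extend or ionize unequally. That would matter if I used a fixed cutoff at one half, but my references are the same tissue, from both directions, on every plate, and should carry the same skew at each SNP. A separate correction would add little. Weak wells are already being repeated, and with the lesser allele near a third of the signal, I don't expect it to disappear in a good well.

Of the exported values, area is the natural measure of how much product was detected. Height would probably give nearly the same assignments, but it also depends on peak width. Signal-to-noise brings in the local background, and area uncertainty describes precision, so scaling either peak by those would make the proportion depend on things other than dosage.

The ordinary calculation is right here, and I am confident in it. For each SNP in each well, I will divide the B73 allele's peak area by the sum of the B73 and Mo17 areas, keeping B73 in the numerator whichever product is heavier. I will then average the duplicates and compare that value with the same SNP's two reference distributions, calculated in the same way.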